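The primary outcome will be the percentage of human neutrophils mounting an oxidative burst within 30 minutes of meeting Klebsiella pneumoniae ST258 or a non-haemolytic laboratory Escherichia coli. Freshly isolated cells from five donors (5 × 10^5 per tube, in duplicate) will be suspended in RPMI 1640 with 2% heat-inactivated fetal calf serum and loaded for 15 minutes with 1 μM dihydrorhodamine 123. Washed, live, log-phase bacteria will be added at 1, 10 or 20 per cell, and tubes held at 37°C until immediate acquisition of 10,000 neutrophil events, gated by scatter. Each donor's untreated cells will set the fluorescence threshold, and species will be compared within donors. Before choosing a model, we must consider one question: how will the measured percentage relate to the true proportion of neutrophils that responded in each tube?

Dihydrorhodamine 123 enters neutrophils and is oxidised to fluorescent rhodamine 123 when the burst supplies hydrogen peroxide, largely with the help of myeloperoxidase. The product accumulates in the cell, so fluorescence at acquisition reflects activity over the whole incubation. Scatter gating separates neutrophils from free bacteria and debris, and each donor's untreated cells define resting fluorescence.

Cell death could lower the percentage if many neutrophils leaked their dye or left the gate before acquisition. That would require substantial killing within 30 minutes, which is unlikely here. Each tube receives one species at no more than 20 bacteria per cell, washing removes accumulated secreted products, and neither a non-haemolytic laboratory E. coli nor ST258 is expected to lyse neutrophils rapidly. Death following phagocytosis generally takes hours, and these fresh cells will be acquired immediately. It should therefore have little effect on either the count of responders or the comparison between species.

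We will read the measured percentage as a good approximation of the proportion of neutrophils that mounted a burst above the resting threshold, with no correction for killing. Counting error from 10,000 events is at most roughly half a percentage point, probably much less than the variation between donors. A lower percentage with one species will mean that fewer cells responded under these conditions. Duplicates will be averaged, and species compared at each dose with donor as the unit of replication.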